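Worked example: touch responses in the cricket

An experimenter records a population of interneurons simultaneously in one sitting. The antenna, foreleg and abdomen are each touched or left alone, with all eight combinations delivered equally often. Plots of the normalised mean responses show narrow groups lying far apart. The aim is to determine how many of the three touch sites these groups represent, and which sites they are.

Choosing the best cluster-to-variable match can undercount when correlated variables or pooled sessions merge clusters. Here the balanced design makes sites uncorrelated, nothing is pooled, and the groups are distinct, so the ordinary maximum is appropriate.

Centre and normalise responses and site variables, mirror the responses, and run spherical k-means across cluster counts. For every subset of sites, assign responses to the nearest signed variable by cosine similarity. Calculate adjusted mutual information between the two partitions, jackknife for stability, and report the highest-scoring subset as giving both the number and identity of the sites.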